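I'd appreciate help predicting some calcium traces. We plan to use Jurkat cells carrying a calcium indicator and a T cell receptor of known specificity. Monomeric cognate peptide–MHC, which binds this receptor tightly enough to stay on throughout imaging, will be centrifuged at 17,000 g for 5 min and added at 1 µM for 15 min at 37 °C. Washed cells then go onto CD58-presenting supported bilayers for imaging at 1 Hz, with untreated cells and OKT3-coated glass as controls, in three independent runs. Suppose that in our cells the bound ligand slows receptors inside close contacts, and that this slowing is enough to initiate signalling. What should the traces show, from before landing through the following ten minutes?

Monomeric peptide–MHC occupies receptors without crosslinking them, and in suspension there is no close contact in which to slow them. Once a cell lands, CD2 binds CD58 and draws the membranes together, creating small zones that exclude the bulky phosphatase CD45. On your premise, ligand-bound receptors linger in these zones long enough for phosphorylation to accumulate and trigger calcium release. The ligand stays bound, so washing will not remove this effect.

Could the reagent activate cells directly, perhaps through small aggregates that survive the spin? To mimic your result, it would have to produce a response timed to each cell's landing. Direct activation would instead begin during the 15 minutes at 37 °C, so affected cells would arrive with calcium already raised, oscillating or declining. Spinning and washing limit the aggregate load, and your recordings before landing distinguish these time courses, so this does not change the prediction.

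Treated cells should therefore show a low, flat baseline as they approach, matching untreated cells. After touchdown, expect a lag while close contacts form, roughly tens of seconds to a few minutes. A substantial fraction should then show a sharp calcium rise, peaking within roughly a minute and declining to a raised plateau or oscillations over the remaining time. Onsets will vary, so align individual traces to landing before comparing them.

Untreated cells should mostly remain near baseline on CD58, with a minority showing spikes, often later. On OKT3 glass, most cells should respond promptly and strongly, probably at least as readily as treated cells on bilayers. The exact responding fractions will have to come from your runs.

The expected signature is a quiet baseline followed by a delayed, contact-dependent calcium rise, occurring more often and generally sooner in peptide–MHC-treated cells than in untreated ones.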